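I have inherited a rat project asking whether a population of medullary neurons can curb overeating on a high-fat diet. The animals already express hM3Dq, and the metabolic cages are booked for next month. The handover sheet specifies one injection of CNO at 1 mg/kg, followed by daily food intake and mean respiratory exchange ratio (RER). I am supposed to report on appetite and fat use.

There is only one dose on that sheet, and nobody is taking the rats' temperature. In mice, that much CNO can push a brainstem circuit into producing something like torpor. If my rats cool and slow down, I will see low intake and low RER and mistake them for selective effects. Rats lacking the receptor would not warn me, because the suppression needs the activated neurons.

So I will spend the first cage sessions on vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. I need temperatures before each injection, then at 2 and 24 hours. From gas exchange in ml/h, I will compute expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000 and view every hour, since averaging could bury a short slump.

The diet experiment gets the weakest dose that reduces eating with temperature and expenditure intact. I cannot assume that will be 0.03 mg/kg, a figure drawn from a single mouse cell population. If the effects never separate, I will describe them together.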